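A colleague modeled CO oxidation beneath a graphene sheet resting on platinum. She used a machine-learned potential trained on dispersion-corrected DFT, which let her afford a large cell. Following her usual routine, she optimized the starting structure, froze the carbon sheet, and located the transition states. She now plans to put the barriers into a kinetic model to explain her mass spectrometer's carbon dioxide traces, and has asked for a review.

The frozen sheet needs replacing. It cannot lift over adsorbates, and it assumes a lateral position that nobody knows, although position can shift a barrier by over half an electronvolt. She should compute the pathway twice, once with graphene fully relaxed and once with its atoms fixed at their starting x and y but free in z. Both versions must include reactant entry beneath the sheet, which may control the rate. Solving the kinetics separately for each will show which conclusions hold either way and which must be reported as ranges.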